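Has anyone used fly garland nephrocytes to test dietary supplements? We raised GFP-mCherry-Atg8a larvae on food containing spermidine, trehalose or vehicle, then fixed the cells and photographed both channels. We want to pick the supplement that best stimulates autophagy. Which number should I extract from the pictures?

Your pictures show whatever reporter has escaped degradation, and nephrocytes apparently degrade it very fast. That leaves few scorable vesicles and unreliable mCherry, so counting dots could favor the wrong supplement. Extract background-subtracted GFP across entire cells, average per larva, and divide by the vehicle animals' mean. Lower values suggest stronger autophagy, provided the supplement leaves plain GFP under the same driver unchanged. Experience varies among laboratories, so first confirm that Tor knockdown reduces your signal and Atg5 knockdown increases it.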